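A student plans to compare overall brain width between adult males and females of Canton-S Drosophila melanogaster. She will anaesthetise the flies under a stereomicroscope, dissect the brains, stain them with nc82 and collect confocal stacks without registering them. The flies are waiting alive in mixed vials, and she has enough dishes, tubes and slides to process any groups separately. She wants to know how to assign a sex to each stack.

**1. When would she need to read sex from the brain itself?**

She would need to if the brains were pooled or unlabelled. In that case, looking only at antennal lobe glomeruli would miss the strongest evidence. The protocerebral ring, arch and lateral junction carry a stronger statistical signal of male enlargement than DA1. Together with the pars intercerebralis, they let an informed observer sex evenly stained laboratory brains with essentially 100% accuracy, provided sex determination is normal.

**2. Which fact settles her case?**

Her flies are still intact, and she can process groups separately. Their sex is visible before dissection, so there will be no lost information to recover from the images. External anatomy is faster and needs no imaging.

**3. What should she do?**

She should identify males by their foreleg sex combs and genitalia, and females by their ovipositor and lack of combs. She should then dissect, stain and mount the groups identically in separate labelled containers, and copy each label into the stack's filename.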